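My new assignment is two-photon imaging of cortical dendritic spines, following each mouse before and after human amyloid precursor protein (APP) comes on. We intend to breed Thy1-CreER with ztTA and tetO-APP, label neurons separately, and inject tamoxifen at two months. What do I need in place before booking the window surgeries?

I need a different converter. However good ztTA looks with fluorescent reporters, in this cross it yields no detectable cortical human APP, and nobody knows why. My before-and-after images could show stable spines without ever testing APP. ROSA-LNL-tTA doubles or triples total APP with the same driver, so I'll breed that in instead. From the first litters, I'll blot induced and uninduced cortex with the human APP antibody 6E10, including positive and nontransgenic lysates. When I see adequate expression that requires tamoxifen, I'll enlarge the colony and book the surgeries.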